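A hasty reader of a splicing assay calls an insert inactive because it matches the published neutral sequence. Yet that sequence can contain an overlooked motif that suppresses a splice site, so a real suppressor merely ties with it.

Similarly, PIR3.5, the supposedly inactive partner of the kinase inhibitor IPA-3, kills some leukaemia lines more effectively than the inhibitor does, for unknown reasons. Counting those deaths as background exaggerates the inhibitor's side effects. Both controls do some of what the test agent should do.

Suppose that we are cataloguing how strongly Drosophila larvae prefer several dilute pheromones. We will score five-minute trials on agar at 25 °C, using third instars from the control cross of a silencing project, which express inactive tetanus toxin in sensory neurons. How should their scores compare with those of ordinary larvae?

A control has again been given the job of representing normality. Removing one activity from a molecule leaves its other effects in place, and any that depress the response will lower the standard. Here the inactive toxin corresponds to the neutral insert or the partner compound. Expect scores that may be too low, so that a good attractant could be catalogued as weak.

Although it cannot cleave synaptobrevin, inactive toxin can leave attraction partway between normal and silenced levels, possibly through indirect toxicity. This does not always happen, and no general correction exists. Take the catalogue values from larvae of matched background that express neither toxin, such as UAS-TNT crossed to the driver's empty landing site. Label any inactive-toxin scores by genotype, as possible underestimates of normal attraction.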